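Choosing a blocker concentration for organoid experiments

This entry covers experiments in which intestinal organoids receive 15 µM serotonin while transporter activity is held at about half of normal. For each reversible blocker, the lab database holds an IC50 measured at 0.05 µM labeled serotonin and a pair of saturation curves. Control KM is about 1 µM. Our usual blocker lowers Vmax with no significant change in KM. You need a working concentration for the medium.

Such curves arise when a blocker binds resting and cycling transporters equally, but also when it favors the inward-facing state and scatter hides the resulting fall in KM. Serotonin populates that state, so the database IC50 could be about threefold too high here, leaving a quarter of normal activity where you wanted half.

1. Run parallel inhibition curves at 0.05, 1 and 15 µM serotonin, because a potency shift is easier to see than a KM shift.
2. Keep uptake linear and match preincubations, because depletion or earlier serotonin exposure can distort the comparison.
3. Divide the IC50 at 0.05 µM by that at 15 µM. A confidence interval wholly above 1 shows that the database value would give too much block.
4. Dose at the IC50 measured at 15 µM. For other serotonin levels, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic and Kiu describe the resting and saturated transporter.

The threefold figure rests on little evidence, so measure each blocker's own shift.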